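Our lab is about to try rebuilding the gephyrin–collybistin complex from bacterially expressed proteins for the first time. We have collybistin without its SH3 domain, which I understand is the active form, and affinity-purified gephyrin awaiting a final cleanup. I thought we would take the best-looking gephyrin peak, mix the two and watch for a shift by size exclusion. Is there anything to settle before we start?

Settle which gephyrin you keep, because clean trimers in plain buffer will show no complex, despite the SH3 deletion. Collect trimers and the higher oligomers around 1.2 MDa separately. Try each with collybistin, both with and without brain lipid extract prepared in 1% dodecyl maltoside. Use proteins and lipid at roughly 17 µM apiece, chill for 30 minutes, spin, and include 0.01% detergent when running lipid samples. Expect a void complex, apparently over 5 MDa, from oligomers or lipid-treated trimers, and most from lipid-treated oligomers. Compare against each protein alone, treated identically.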